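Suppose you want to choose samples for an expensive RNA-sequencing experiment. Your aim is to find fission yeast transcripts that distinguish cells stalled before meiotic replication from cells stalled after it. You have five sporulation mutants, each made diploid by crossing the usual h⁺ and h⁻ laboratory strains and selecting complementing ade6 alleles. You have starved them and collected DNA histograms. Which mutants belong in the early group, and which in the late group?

It is tempting to call the ones with big 2C peaks early. But think about what is in the flask. Growth without adenine tells you nothing about mat1, and meiosis needs both P and M information. Some of these diploids express just one, so you would expect them to sit at 2C whatever gene you deleted. Others mate and turn up in the higher peaks. You could put a mutant in the wrong group, and every expression contrast would inherit that mistake.

So build new strains before you sequence. Start with a mat1-P parent and a mat1-M parent, both carrying H1Δ17 to stop switching. Place nourseothricin resistance beside one allele and hygromycin resistance beside the other. Delete your gene in both using a third marker. Mate on malt extract, streak onto both drugs the next day, and repeat the starvation from fresh colonies. Now assign your groups.

Switching is the likely culprit, though that is an inference, and the affected fraction is poorly measured. Check your own cultures with map3 and mam1 promoter reporters in different colors. Starved cells should light up with both.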